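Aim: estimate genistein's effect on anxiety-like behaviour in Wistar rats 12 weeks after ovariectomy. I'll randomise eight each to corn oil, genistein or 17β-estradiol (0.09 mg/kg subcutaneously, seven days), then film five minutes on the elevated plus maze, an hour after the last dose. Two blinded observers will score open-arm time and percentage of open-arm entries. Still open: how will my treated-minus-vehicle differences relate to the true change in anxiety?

The maze records where a rat puts its body, which reflects the balance between exploring and avoiding exposed space. So I need to ask what, apart from reduced anxiety, could move my rats onto the open arms.

Activity is the obvious candidate, since estrogens can increase locomotion. If genistein only made rats busier, I would expect more entries into both kinds of arm, with little change in the percentage of open entries. Time is also a share of a fixed five minutes, so moving faster needn't redistribute it. To mimic anxiolysis on both measures, treatment would have to change arm preference, or controls would have to move so little that one or two entries decided their scores. Ovariectomised rats are heavier and somewhat less active, but they normally still explore, and I have no reason to expect marked stimulation or sedation. I can confirm this by counting closed-arm entries in the same videos.

Could something hide a real effect? Twelve weeks without ovarian hormones may reduce estrogen responsiveness, but that would shrink the true effect, which the maze would then correctly report as small. A floor would be different, because rats that never leave the closed arms could become slightly calmer without showing it. That requires near-total avoidance, which is unlikely in maze-naive Wistars handled daily for injections and tested under moderate light. All groups share the injection stress, and a response to estradiol would show that the assay has room to move.

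I therefore expect my treated-minus-vehicle differences to track the true change in anxiety-like behaviour in direction and approximate size, without substantial systematic bias. If genistein is anxiolytic, both measures should rise with closed-arm entries broadly steady. If it is inactive, both differences should scatter around zero. The estimate applies to one hour after the seventh dose.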